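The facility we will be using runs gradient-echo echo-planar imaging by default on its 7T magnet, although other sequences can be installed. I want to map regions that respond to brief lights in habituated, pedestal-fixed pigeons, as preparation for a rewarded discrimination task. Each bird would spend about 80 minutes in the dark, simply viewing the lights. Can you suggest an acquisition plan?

Start with light-only runs and an eye camera, because habituated pigeons can appear to fall asleep in a dark bore. With open eyes and reproducible responses, stay with passive viewing.

For birds that doze, the first thing to try is a sip with every light, and here your sequence matters most. Drinking has little effect on pigeons' head motion or temporal signal-to-noise with single-shot RARE at 7T. That assurance doesn't extend to echo-planar imaging, where a moving jaw can perturb the magnetic field while the skull stays put. Good realignment parameters would therefore not prove the images sound.

Ask the facility for RARE. After approved overnight water withdrawal, leave the jaw free and offer 0.2 ml for 1 s during each 2 s light, separated by 28 s of darkness. Log jaw movement, include water-only trials, and check whether the eyes really remain open, as that benefit is unconfirmed.

A combined map suits preparation for a rewarded task. If the birds doze, switch to RARE, add the sips and label the maps as light plus water.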